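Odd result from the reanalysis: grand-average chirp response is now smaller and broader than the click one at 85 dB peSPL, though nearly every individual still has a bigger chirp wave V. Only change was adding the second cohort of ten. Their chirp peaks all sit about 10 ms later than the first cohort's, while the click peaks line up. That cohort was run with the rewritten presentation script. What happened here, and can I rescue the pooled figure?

Almost certainly the rewritten script changed where time zero falls relative to the chirp, and yes, the figure should be recoverable. Many chirps last about 10 ms, so triggering at the end in the old script and at the start in the new one would give just this delay. Clicks are too brief for that choice to matter. Pooling the misaligned cohorts smears and shrinks the grand average while leaving individual amplitudes intact.

The other candidate is about 10 ms of leading silence in the new chirp file or buffer. A general audio delay would have moved the clicks too. Compare the two scripts and their stimulus waveforms, then record the trigger and earphone output together under each script. That gives you the exact offset and also shows whether the chirp's duration, sweep direction and level are unchanged. If the old setup no longer runs, use the saved stimulus files and event code to work out the offset.

If only timing differs, shift the second cohort's chirp event markers by that one measured value, then epoch, baseline correct and average again from the continuous data. Leave the clicks alone. Avoid aligning individuals on their own wave V, which would artificially sharpen the chirp average. If you only have saved averages, shift those and crop to the shared window, provided it contains wave V and its trough. Redo any automatic peak measurements too, as fixed windows may have missed the late peaks.

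Overlay the two cohort averages before pooling. Their peaks should agree within a few tenths of a millisecond, and the chirp advantage should return. State the correction and your definition of time zero in the methods.

If the chirp itself changed, or you can't establish the offset, show the cohorts in separate panels and plot each person's chirp minus click amplitude, with cohort included in the analysis.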